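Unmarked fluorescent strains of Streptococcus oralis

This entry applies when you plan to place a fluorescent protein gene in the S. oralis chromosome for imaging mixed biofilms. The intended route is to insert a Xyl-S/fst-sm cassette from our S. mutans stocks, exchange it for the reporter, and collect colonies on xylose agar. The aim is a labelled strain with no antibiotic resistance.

1. Obtain several cassette variants, including IFDC4, which carries XylR(A7T). Success in S. mutans cannot choose among them. A7T and A7S both work there, yet at spxB in S. gordonii DL1 only A7T selects, by about a thousandfold. The best choice for S. oralis has to be measured.

2. Insert each at the reporter's intended site, because a cassette can work at one locus and fail at another.

3. Keep several independent clones and sequence their entire cassettes, since unplanned mutations can appear during transfer.

4. Plate dilutions with and without 1% (wt/vol) xylose. Include the cassette-free parent to reveal effects of xylose itself, and a known working strain to check the plates.

5. Divide the count without xylose by the count with it, correcting for dilution. Look for roughly a thousand or more, with normal uninduced growth. A low ratio shows poor selection but does not explain it.

6. If every clone fails, rebuild independently, then try another variant or selection method. Otherwise, freeze a passing clone and transform it with the reporter.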